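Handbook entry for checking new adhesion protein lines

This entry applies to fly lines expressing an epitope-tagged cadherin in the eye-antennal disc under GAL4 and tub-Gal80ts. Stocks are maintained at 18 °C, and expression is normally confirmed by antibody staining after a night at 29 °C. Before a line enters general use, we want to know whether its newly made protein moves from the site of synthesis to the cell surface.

1. Warm larvae for just two hours, because isolated cells may already be labelled, whereas overnight induction mixes protein ages.
2. Fix some and take high-magnification, full-depth stacks of the driver's domain, since surface views miss new protein around nuclei.
3. Stain for Calnexin, because endoplasmic reticulum puncta resemble endosomes.
4. Return the rest to 18 °C and fix hourly to trace movement within single cells.
5. Lengthen blank pulses and shorten crowded ones. This timing comes from Notch in wing discs and needs checking here.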